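To learn whether a protein complex has been deposited on RNA, biochemists pull down one subunit and see whether the RNA follows. The detergent Empigen is often thought to spare only direct contacts. The exon junction complex, however, locks around RNA so firmly that even an indirectly bound subunit still retrieves it.

Pharmacologists have a similar fear of formalin, which might wash drugs out of an eye before its layers are dissected. Yet briefly fixed pigmented rat eyes lose little, for unknown reasons, while albino eyes lose more. These cases share a pattern: the severity of a treatment is a poor guide to whether a particular signal will remain.

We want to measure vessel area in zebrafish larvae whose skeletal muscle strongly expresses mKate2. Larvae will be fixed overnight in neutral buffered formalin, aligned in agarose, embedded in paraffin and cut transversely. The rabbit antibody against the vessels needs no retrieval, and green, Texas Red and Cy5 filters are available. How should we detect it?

All three channels are free only if embedding extinguishes the reporter. Paraffin processing here corresponds to the detergent or the fixative, and mKate2 to the signal presumed lost. The difference is that persistence would now be a nuisance. Muscle fills much of the trunk, so a red vessel stain could give a severalfold overestimate.

Native mKate2 can survive formalin, paraffin and dewaxing in mouse airway, showing without antibodies through the Texas Red filters used for Alexa Fluor 594. Fish need their own test. Before choosing a secondary, dewax reporter larvae and non-carrier siblings, mount with DAPI alone, and compare every channel at matched exposures. Extra signal in muscle would indicate survival. Choose Alexa Fluor 647, excited near 640 nm, provided that reporter-only sections give almost no thresholded area there.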